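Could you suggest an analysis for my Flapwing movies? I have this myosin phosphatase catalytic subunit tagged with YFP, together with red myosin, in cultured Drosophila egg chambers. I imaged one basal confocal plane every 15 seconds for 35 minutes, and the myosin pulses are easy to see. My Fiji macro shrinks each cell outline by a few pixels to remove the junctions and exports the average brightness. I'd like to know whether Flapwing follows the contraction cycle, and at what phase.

Add a much smaller measurement box to your macro, placed where myosin builds up. The phosphatase gathers there at the expense of the surrounding basal surface, so your shrunken outline contains both the gain and most of the loss. If the patch occupies a fifth of the cell and draws evenly from the rest, a mask covering 70% keeps only about a tenth of the amplitude.

Align each cell by its centroid and make a time-averaged myosin image. Fit the box within the half-maximum boundary of the strongest medial spot, avoiding junctions. Ignore YFP when positioning it, and leave it there, since chasing bright pixels can manufacture correlations. Nobody has settled the best size, so try several and consistently use the smallest with a steady lag.

Export both colors from the box and the complete outline, then bleach-correct and normalize to each mean. Get the period by autocorrelation and the delay by cross-correlation. Phase is 360° × delay / period.

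Expect Flapwing to trail by roughly a minute in the box while staying almost level cell-wide. Confirm that the surroundings dim as the box brightens.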